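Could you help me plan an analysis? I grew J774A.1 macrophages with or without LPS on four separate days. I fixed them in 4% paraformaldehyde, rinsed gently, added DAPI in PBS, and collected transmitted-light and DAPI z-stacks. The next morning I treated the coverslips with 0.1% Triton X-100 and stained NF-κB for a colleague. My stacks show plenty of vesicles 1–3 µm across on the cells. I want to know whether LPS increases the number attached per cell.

You can answer this by ordinary counting in the stacks you already have.

Triton would be a concern if you were counting after permeabilization. Large vesicles stay fragile on fixed macrophages and can detach in only 0.004% Triton combined with 0.01% SDS. However, you collected your images the day before any detergent touched the cells, so that treatment cannot have affected them. You need neither a repeat with milder detergent nor a correction for staining losses.

1. Code the filenames so that whoever scores the images cannot tell which cultures received LPS.
2. Set the inclusion rules beforehand. Use cells whose entire outline and height lie within the stack, and include those with no vesicles.
3. Move through each stack and mark every attached, rounded body larger than 0.5 µm. Follow it through neighboring planes so that you count it once.
4. Check the DAPI channel and reject bodies containing nuclear fragments, which may come from dying cells.
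5. Have a second person score a subset to confirm that the rules give consistent answers.
6. Calculate mean vesicles per cell for each condition on each day. Also calculate the proportion of cells with at least one vesicle, because secretion is unsynchronized and a few active cells can dominate the mean.
7. Decode the files and subtract each day's control value from its LPS value. Plot the four pairs and report the mean difference with its confidence interval, treating days as the replicates.
8. State in your methods that imaging followed fixation and preceded permeabilization. Keep any later NF-κB images out of this analysis.

A consistent increase would support the conclusion that LPS raises the number of large vesicles attached at the time of fixation. Vesicles already released into the medium, and those as small as exosomes, fall outside this measurement.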